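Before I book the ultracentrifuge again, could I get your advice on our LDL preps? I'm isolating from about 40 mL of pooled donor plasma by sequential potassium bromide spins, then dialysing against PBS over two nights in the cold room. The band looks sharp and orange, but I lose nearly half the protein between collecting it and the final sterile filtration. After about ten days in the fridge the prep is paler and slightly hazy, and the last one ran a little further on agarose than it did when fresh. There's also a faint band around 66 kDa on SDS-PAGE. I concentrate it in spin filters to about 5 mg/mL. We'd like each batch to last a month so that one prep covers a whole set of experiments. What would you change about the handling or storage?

Your LDL is most likely oxidising, given the fading colour, haze and faster migration. Add 0.3 to 1 mM EDTA to the plasma, bromide solutions and dialysis buffer, and shorten dialysis to about 24 hours with three changes of degassed buffer. Store it sterile at 4 °C, in the dark, in small full tubes under argon or nitrogen.

The protein loss is probably aggregation in the spin concentrator, with the aggregates then caught by the sterile filter. Collect a narrow band and skip concentrating, or stop at 1 to 2 mg/mL. Never vortex, and use a small low-binding 0.22 µm filter, chased with buffer. Assaying each step with an SDS-modified Lowry will locate the loss.

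The 66 kDa band is almost certainly albumin, so some of the lost protein may not be LDL. If it matters for your assay, refloat once at 1.063 g/mL.

A month is borderline, and I'd plan on two to three weeks, checking agarose mobility weekly. For longer, freeze single-use aliquots at minus 80 with 10% sucrose, and compare one with fresh LDL in your assay first. Alternatively, freeze the plasma in portions and make smaller preps. Remove the EDTA and any sucrose on a desalting column just before use, and don't use the hazy batch as native LDL.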